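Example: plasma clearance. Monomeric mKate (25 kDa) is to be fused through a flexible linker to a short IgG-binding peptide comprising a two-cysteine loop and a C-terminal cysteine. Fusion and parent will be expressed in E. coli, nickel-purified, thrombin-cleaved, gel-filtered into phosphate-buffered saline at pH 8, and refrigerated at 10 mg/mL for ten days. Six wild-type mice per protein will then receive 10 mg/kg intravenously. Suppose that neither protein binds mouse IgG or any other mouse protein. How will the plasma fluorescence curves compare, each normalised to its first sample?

With no binding partner in the mouse, clearance depends mainly on size. A 25 kDa protein passes fairly readily through the glomerulus, and a short peptide and linker add only a few kilodaltons, so the curves should nearly coincide if the fusion remains monomeric.

The peptide, however, has three cysteines. Two close the loop, leaving an exposed thiol on a flexible tail. At 10 mg/mL the protein is roughly 0.4 mM, and at pH 8 an appreciable share of that thiol is reactive thiolate. Ten days in aerated buffer without reductant is enough for substantial disulfide formation, even in the cold. Gel filtration came before storage, so it offers no protection.

Much of the fusion is therefore likely to be injected as a dimer of roughly 55 kDa, perhaps with larger species from disulfide shuffling. The dimer will be filtered much more slowly, and plasma is unlikely to reduce it quickly enough to erase the difference. Normalising to the first sample corrects for dose and brightness but leaves the slope unchanged. Non-reducing SDS-PAGE on the dosing day would show the extent of dimerisation. For a fair comparison, remove or cap the terminal cysteine and inject freshly isolated monomer.

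As planned, the fusion's fluorescence should fall more slowly than the parent's, by an amount that depends on the dimer fraction, even though it binds no IgG.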